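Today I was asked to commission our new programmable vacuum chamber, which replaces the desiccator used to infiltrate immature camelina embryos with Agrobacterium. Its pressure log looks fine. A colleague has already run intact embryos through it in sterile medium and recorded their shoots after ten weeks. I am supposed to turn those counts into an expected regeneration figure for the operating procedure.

What did that run leave out? It had neither needle wounds nor bacteria, and together these can lift shoot yield to roughly five times that of untreated embryos. Pricking accounts for about a doubling, while inoculation seems to add shoots only once the tissue is pricked. Subtracting an allowance for infection could push my figure further from the truth.

I need a run with the real treatment. I will prick each hypocotyl three to five times, immerse immediately in Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone, and apply 450 mbar for three minutes. After a slow release and twelve minutes of rest, I will blot and co-cultivate for 48 hours at 21°C in darkness. Subsequent media will contain 150 mg/L Timentin without hygromycin.

Untreated, inoculated-only, pricked-only, and pricked mock groups will run alongside, with three dishes of 20 per treatment. I want those checks because the stimulation is preliminary and its cause unsettled. The procedure will quote the combined treatment's ten-week shoots per starting embryo, labeled as valid only without selection.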